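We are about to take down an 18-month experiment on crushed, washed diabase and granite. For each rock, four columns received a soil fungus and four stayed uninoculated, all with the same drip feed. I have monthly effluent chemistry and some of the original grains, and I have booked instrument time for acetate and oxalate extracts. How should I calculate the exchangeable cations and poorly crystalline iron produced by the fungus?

Use each rock's uninoculated columns as your reference. The fungal effect is the inoculated mean minus the uninoculated mean, with uncertainty from the replicates. It is a relative effect only.

Your original grains are a poor zero. Even well-washed crushed rock can yield more to these reagents before weathering than afterwards, so subtracting it understates new material and can give negative amounts. Loss of reactive surfaces left by crushing is the likely, though unproven, cause. Check your effluent for an early solute pulse, which would fit that explanation.

Extract everything identically and calculate moles as blank-corrected molarity × extract litres × column dry mass / subsample dry mass. Show original and final values as acetate-extractable and oxalate-extractable pools, calling their difference a net change in extractability. Keep that change out of your minimum release estimate, which is effluent export minus feed inputs plus any measured fungal uptake.

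Describe the iron as secondary only if grain surfaces and extract element ratios support it. Otherwise, leave formation unresolved and treat the final pool as an upper bound on oxalate-recoverable secondary iron.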